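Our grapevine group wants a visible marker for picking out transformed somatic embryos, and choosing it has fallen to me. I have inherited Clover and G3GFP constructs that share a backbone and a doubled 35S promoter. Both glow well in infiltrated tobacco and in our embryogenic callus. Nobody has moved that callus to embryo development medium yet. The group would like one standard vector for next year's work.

It is tempting to call this a tie, but I have no images of the tissue we will actually screen. In cotton, both proteins are bright in callus, yet G3GFP goes pale in somatic embryos while Clover stays strong under the same promoter. I cannot assume that ranking for grapevine, since G3GFP works in some other crops.

I will therefore regenerate several independent lines of each, alongside empty-vector controls. With fixed settings, I will photograph callus, stage-matched embryos, roots and young leaves. After subtracting each tissue's control background, I will divide G3GFP brightness by Clover brightness.

If that ratio falls across lines as embryos form, I will suspect G3GFP and choose Clover. If both signals fall, I will look into the promoter or tissue. If both hold up, either will do. Dim embryos get PCR and a western blot before I call them escapes or silenced, and inheritance can be checked when we eventually have seedlings. The choice of standard vector waits for the embryo images.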